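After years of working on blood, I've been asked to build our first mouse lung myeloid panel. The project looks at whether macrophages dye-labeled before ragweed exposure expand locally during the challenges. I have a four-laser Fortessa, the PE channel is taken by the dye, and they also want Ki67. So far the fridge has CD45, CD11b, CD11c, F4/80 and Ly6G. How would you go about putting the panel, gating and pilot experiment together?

I'd add Siglec-F, CD64 and MHCII, since your current markers won't cleanly separate macrophages from eosinophils and dendritic cells.

- Assuming violet, blue, yellow-green and red lasers, try Siglec-F BV421, CD45 BV510, MHCII BV650, Ly6G BV711, CD11b BV785, CD11c PE-Cy7, CD64 APC, Ki67 Alexa Fluor 700 and near-infrared fixable viability dye. Leave FITC empty for autofluorescence.
- Gate live CD45+ singlets, exclude Ly6G+ cells, then take CD64+ CD11c high Siglec-F high alveolar macrophages. Read dye, Ki67 and absolute counts there and in the interstitial gate (CD64+ CD11b+ Siglec-F negative), which may also start labeled.
- Titrate first, then pilot saline and ragweed, each with and without dye, using three mice per group and a Ki67 fluorescence-minus-one control.
- Harvest a day after the first challenge, ideally also the last, and check dye in dendritic cells (CD64 negative CD11c+ MHCII high). They may acquire it transiently during challenges and pass for resident macrophages. If positive, confirm your results survive stricter exclusion.

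Compare dye brightness before and after Foxp3-type permeabilization, which can strip membrane dyes. If it suffers, sort labeled cells before staining Ki67. Confirm division with EdU.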